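To learn which assemblies of the protein p53 carry DNA, biochemists fix them with glutaraldehyde and sort them by size on a cold detergent gel. The fixative reacts poorly with double-stranded DNA, so the detergent ought to strip it away. Yet short DNA travels with the protein, whether bonded or trapped.

Pharmacologists measuring drugs in rat eyes can separate the layers more cleanly after brief formalin fixation. Fear of washing out the drug favours fresh dissection, which leaves drug-rich pigment on the retina. Pigmented eyes, however, can keep most of their drug through fixation, for unsettled reasons.

In both cases, a plausible argument that processing destroys the signal would cost us the more informative method.

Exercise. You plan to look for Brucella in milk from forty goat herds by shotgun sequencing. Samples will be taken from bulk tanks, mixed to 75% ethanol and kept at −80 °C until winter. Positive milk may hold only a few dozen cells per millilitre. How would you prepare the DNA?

Solution. Ethanol, like the detergent and the formalin, seems to close off an option, although retained molecules often outlast such handling. The option here is to lyse goat cells and digest their DNA, and the fear is that damaged bacteria will lose theirs too. Retreating to total extraction typically yields over 95% host reads, so infected herds could appear clear.

In fact, Brucella this scarce can remain detectable after ethanol storage and host depletion. The reason is unknown, and partial loss is possible, but depletion is the better starting choice.

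Spin 4 mL of preserved sample at 16,000 × g, remove all the liquid and resuspend in 200 µL of PBS. Deplete with HostZERO, then bead-beat for 3 minutes at 50 Hz in a precooled mill. Include kit blanks, because reagents can supply an apparent rise in Pseudomonadaceae. Try this first beside undepleted portions, using unspiked milk and milk spiked before preservation, and adopt it if target reads per million increase and stand well above background.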